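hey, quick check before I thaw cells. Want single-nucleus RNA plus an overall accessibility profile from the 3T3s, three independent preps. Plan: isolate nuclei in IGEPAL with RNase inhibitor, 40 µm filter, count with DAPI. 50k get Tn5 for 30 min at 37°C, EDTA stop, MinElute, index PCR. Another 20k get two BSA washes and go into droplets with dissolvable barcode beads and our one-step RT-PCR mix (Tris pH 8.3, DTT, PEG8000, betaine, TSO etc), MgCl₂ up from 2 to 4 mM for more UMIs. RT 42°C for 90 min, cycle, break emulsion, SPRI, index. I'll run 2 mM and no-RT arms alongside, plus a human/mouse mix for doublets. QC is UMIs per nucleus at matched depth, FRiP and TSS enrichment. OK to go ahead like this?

We can follow the two aliquots separately. The accessibility nuclei never enter droplets, so neither Tn5 nor its EDTA stop can affect reverse transcription, and MinElute removes the EDTA before indexing. That gives us a bulk profile, which is what you want. On the RNA side, leakage and clumping are possible, but the washes, filter and species mix are reasonable cover.

Now let's look inside a droplet. The bead dissolves and releases its barcoded primers, which I assume carry the UMIs. Counting works only if each transcript receives one UMI, during reverse transcription. Here we go straight into PCR with no cleanup, so unused primers are still present. If they anneal to amplified cDNA during cycling, copies of one transcript acquire fresh UMIs under the same cell barcode, and we count them as separate molecules.

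That matters particularly for the magnesium comparison. Going from 2 to 4 mM could really improve reverse transcription and template switching, since dNTPs bind some of the magnesium. However, it also stabilises primer annealing, so it could increase this relabelling, especially with PEG crowding the reaction. A high annealing temperature might suppress oligo-dT priming, but we can't assume that it does. Both explanations predict more UMIs per nucleus.

Would the controls separate them? The no-RT arm catches products from genomic DNA, but has no cDNA to relabel. The species mix stays clean because everything happens within one droplet. Matching depth doesn't remove false UMIs, and neither does error correction, since the new sequences are unrelated. FRiP and TSS enrichment describe only the other aliquot.

So thaw the cells and keep the arms, with one change: we choose the magnesium concentration by genes detected per nucleus at matched depth, treating UMI totals as potentially inflated. Relabelling cannot create a new gene, so extra UMIs without extra genes would suggest an artefact. I am fairly sure the risk is real, but unsure of its size with your primers.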